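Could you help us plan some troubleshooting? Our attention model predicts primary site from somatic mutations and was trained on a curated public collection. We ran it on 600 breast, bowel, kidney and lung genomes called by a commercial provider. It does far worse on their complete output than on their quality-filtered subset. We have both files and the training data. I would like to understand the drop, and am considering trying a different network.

First, find out whether one kind of false call is inflated in all four cancers. For each site, build 96-class spectra of the provider's rejected calls, its accepted calls and your training mutations. Rank the excesses, then see whether the leaders cluster in a wider context, such as guanine runs.

I would start there because removing one such artefact can win back around four-fifths of the lost accuracy while all the other rejects remain. It probably crowds out real mutations and skews both spectrum and regional density. A different network would receive those same distorted inputs, so don't count on that helping.

Set aside a third of the genomes before you look. In the remainder, take out each candidate's rejected calls in turn and rescore without retraining, averaging runs if you subsample. Express each improvement as a fraction of the improvement from full filtering. Test the best in the untouched third, alongside removing the same number of rejects from other classes.

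That check matters because the four-fifths estimate is not established across pipelines. If no class leads, try cumulative removal. Either way, issue predictions from fully filtered calls.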